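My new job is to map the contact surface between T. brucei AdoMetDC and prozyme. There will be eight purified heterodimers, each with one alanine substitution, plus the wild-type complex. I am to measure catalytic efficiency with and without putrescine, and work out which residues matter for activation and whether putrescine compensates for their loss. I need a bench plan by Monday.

The main thing to get right is when substrate goes in. Purified T. brucei AdoMetDC has been reported to show its full activity with putrescine after a warm preincubation, while activity without putrescine doesn't move. If I measure on mixing, I might write off a mutant that putrescine can rescue.

I can't use the wild-type complex to decide whether waiting matters, because it scarcely responds even afterward. Some mutant heterodimers gain roughly 20- to 40-fold in efficiency from putrescine. That is with both arms preincubated, so it isn't a measure of what the wait buys me.

First, I'll make the buffer: 50 mM HEPES pH 7.2, 50 mM NaCl, 4 mM DTT, 0.25 mg/mL bovine serum albumin and 0.005% (w/v) Nonidet P-40. Each complex goes in at 0.05–15 µM, with more protein for the sluggish ones.

Second, I'll pilot each mutant, since these particular proteins may not need the wait or may not level off within it. That means four tubes, briefly warmed or held for 2 h at 37°C, each with and without 4 mM putrescine. I'll use short assays at one substrate concentration well below Km, because saturation could mask improved efficiency.

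Third, I'll read the pilot. If holding adds nothing with putrescine, I can omit it for that mutant. If it helps, both arms get it, and any gain common to both isn't putrescine's doing. If a weakened complex loses basal activity, I'll cut the time for both arms so that decay doesn't pass for rescue.

Finally, I'll run the substrate series, fit kcat/Km for each arm, and tabulate both values, their ratio and the incubation used. Unless its pilot says otherwise, every complex gets 2 h at 37°C with and without 4 mM putrescine before I add substrate.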